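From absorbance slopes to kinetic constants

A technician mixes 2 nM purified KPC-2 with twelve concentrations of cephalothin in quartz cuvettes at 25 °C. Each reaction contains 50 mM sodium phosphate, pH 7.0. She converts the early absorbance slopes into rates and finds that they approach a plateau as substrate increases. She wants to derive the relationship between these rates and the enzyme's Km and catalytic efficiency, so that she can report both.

The standard treatment fits v = Vmax[S]/(Km + [S]), which assumes that all enzyme without substrate is available to bind it. That fails here, because phosphate also binds the KPC-2 active site.

Let B denote the buffer. Steady state gives [ES] = [E][S]/Km, and buffer binding gives [EB] = [E][B]/Ki. Conservation of enzyme requires

[E]total = [E](1 + [S]/Km + [B]/Ki).

Substituting into v = kcat[ES], with Vmax = kcat[E]total, yields

v = Vmax[S]/(Km(1 + [B]/Ki) + [S]).

This is still a hyperbola with the same plateau, but its midpoint is Km(1 + [B]/Ki). With Ki near 7 mM, the multiplier is 1 + 50/7, or about eight. Her fit will look excellent while overstating Km and understating kcat/Km severalfold. The same competition raises inhibitor IC50 values.

The essential remedy is to make [B]/Ki small. She should repeat the assay in 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA. For 500 mL, she needs 1.19 g HEPES free acid, 4.38 g NaCl and 50 mg BSA, set to pH 7.0 with NaOH at 25 °C. HEPES interferes much less, but must stay dilute. Limiting stray phosphate to 0.5 mM keeps its multiplier below 1.1.

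The equation also supplies the check, since Km and Ki can be separated only by varying [B]. She should prepare several concentrations from 10 to 100 mM at one pH. Because salt affects rates, NaCl must bring each to the same I = ½Σcz², where c is concentration and z is charge for every ion, including counterions. She then measures replicated curves, fits the derived equation globally, and compares it with mixed inhibition by an extra-sum-of-squares F-test. Under competition, individual fits will show Km growing at constant kcat. She should work well below Ki and state buffer and salt with her constants.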